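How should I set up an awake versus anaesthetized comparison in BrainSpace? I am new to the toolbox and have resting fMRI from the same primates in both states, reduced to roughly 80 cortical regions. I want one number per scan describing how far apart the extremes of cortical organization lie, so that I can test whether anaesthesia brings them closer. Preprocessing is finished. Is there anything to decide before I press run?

Yes, decide on your kernels and densities. Your number is the maximum minus the minimum of the first diffusion map gradient, and its sensitivity depends on both. The familiar recipe of normalized angle with sparsity 0.9 can fail to pick up narrowing that cosine or denser matrices would reveal.

Write down these runs in advance:

| Role | Kernel | Sparsity | Connections kept |
|---|---|---|---|
| Primary | Cosine | 0.9 | 10% |
| Conventional | Normalized angle | 0.9 | 10% |
| Medium | Normalized angle | 0.5 | 50% |
| Dense | Normalized angle | 0.1 | 90% |

Use alpha 0.5 everywhere, because tuning it buys little. Make sure each affinity matrix forms a single connected graph, since fragmentation can produce spuriously huge ranges. If one doesn't, lower sparsity for the entire set.

Test the state difference separately for each row, and give all four standardized effects in your paper. A null in the conventional row alone doesn't show that nothing changed.

This guidance has a narrow basis and isn't established for humans or fine atlases. See whether your rows point the same way, and whether recovery scans, if available, reverse the change.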